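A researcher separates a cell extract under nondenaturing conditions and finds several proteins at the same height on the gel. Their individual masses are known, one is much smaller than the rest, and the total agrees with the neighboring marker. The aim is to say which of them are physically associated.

At any height, a protein's signal is the sum of contributions from all species that contain it and migrate there. Inferring membership therefore requires knowing where each species migrates.

Mass alone cannot supply that. A small disordered subunit may lift its complex far up the lane, removing a contribution you expected. Its self-oligomers may add one you overlooked. Thus, where SDHAF4-containing SDHA complexes travel near 150 kDa, SDHAF4 at 100 kDa is probably self-associated and merely accompanying SDHA–SDHAF2.

The remedy is to measure the unknown positions. Load each purified component across a range of concentrations, together with cold, verified candidate complexes, beside the extract. Because bound detergent and lipid contribute to mobility, membrane standards need matched conditions or spiking into the sample. Detect every component along every lane, and retain the candidates that coincide with the band. Accept an association when knockout, rescue and co-immunoprecipitation also support it.

Different laboratories obtain different patterns, so use these controls to learn whether either effect operates in your system.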